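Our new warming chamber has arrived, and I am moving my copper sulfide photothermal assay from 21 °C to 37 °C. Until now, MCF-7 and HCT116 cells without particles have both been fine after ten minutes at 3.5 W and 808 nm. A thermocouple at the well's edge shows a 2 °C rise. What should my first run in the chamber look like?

Cells starting at 37 °C may tolerate just a fifth to a third of the power they survived at room temperature, even when bulk warming is small. A thermal dose based on your thermocouple can therefore promise safety falsely. Assume 3.5 W will cause losses.

Make the first run particle-free, testing both lines at 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. Normalize 24-hour viability to unirradiated chamber wells, and stay below the more sensitive line's first drop. Thresholds are poorly mapped across instruments, so confirm 90% survival in three runs.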